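Read hastily, a late count of integrated HIV reporter copies can suggest that a drug fails to block integration. But if the drug also silences the virus, treated T cells retain their copies while untreated cultures lose theirs, probably because cells expressing viral genes multiply more slowly.

A plate of edited yeast can mislead as well. When the CRISPR plasmid contains the same promoter twice, the most vigorous colonies tend to be poorly edited, probably because recombination has relieved them of the editing machinery. In each case, cells spared a cost become overrepresented before anyone measures them.

Consider a bacterial example.

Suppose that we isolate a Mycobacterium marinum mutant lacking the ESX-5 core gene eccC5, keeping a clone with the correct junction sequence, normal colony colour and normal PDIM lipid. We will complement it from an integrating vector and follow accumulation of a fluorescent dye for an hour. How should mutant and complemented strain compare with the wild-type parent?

The procedure demands a colony from cells deprived of something essential. Any variant able to tolerate the deprivation will win, and pass its peculiarity to its descendants. The deletion thus corresponds to viral expression or DNA cutting, although here the cells probably keep the alteration and acquire a bypass.

For ESX-5, that bypass is known to be outer membrane leakiness. Both derivatives may therefore accumulate more dye than the parent, falsely suggesting that eccC5 keeps dye out if the complemented strain is ignored.

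Normal PDIM does not remove this expectation. Mutants can leak while making it, though how often and why are unknown. Before interpreting fluorescence, overlay all three strains on 7H10 and apply discs containing 200 µg ampicillin and 25 µg clavulanic acid. Compare inhibition areas on at least three continuous lawns each. Hypersensitivity shared by both derivatives, with PE_PGRS secretion restored in the complemented one, indicates a secondary defect. Only dye differences that complementation reverses should then be assigned to eccC5.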